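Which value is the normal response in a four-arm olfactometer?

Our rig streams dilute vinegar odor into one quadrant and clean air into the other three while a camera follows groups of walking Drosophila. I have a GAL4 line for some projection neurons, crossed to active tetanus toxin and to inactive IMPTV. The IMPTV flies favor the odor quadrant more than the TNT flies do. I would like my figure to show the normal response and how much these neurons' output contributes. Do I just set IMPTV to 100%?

No. Reserve 100% for flies expressing neither form of the toxin. Inactive toxin can reduce a behavior on its own, so your scale might define a partly weakened response as full strength. That possibility comes with the genotype, whether you use an airflow arena or an agar plate. Evidence from larval assays cannot tell you how large it is for your neurons, and it may be absent, so measure it.

1. Build a reference genotype carrying UAS-TNT and the empty landing site of your driver. Match its background to the other crosses.
2. Choose the vinegar dilution from a concentration series in these flies. The strongest odor need not be the most attractive.
3. Interleave reference, IMPTV and TNT runs on the same days. Add driver-only runs to detect effects of GAL4.
4. Calculate (time in the odor quadrant − mean time per clean quadrant)/total time. Averaging the clean quadrants makes indifference score zero. Each fresh group of flies is one replicate.
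5. Label the reference mean B, the IMPTV mean I and the TNT mean T. Use Tukey's method for intervals on every pairwise difference.

Plot all three, with B marked as normal. B − T shows everything that was lost. B − I shows what was lost without synaptobrevin cleavage. I − T shows what blocking release removed in addition, if the two proteins are expressed comparably. Keep the IMPTV group, since without it you might attribute the whole drop to silencing.

When B and I agree within a narrow interval and both exceed T, silencing explains the deficit. A nonsignificant test alone does not demonstrate that agreement. When I sits in the middle, silencing contributes, but some loss may be nonspecific. When I is about as low as T, the experiment cannot implicate synaptic output.

Finally, investigate a low I with driverless UAS-IMPTV flies, which can expose insertion, leak or background effects, and corroborate the circuit claim with another silencer such as Kir2.1.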